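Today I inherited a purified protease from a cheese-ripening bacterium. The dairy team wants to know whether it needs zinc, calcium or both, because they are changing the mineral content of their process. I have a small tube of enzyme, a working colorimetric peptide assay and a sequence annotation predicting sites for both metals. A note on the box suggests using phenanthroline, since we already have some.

I need to take the metals out in a way that lets me put them back, so the chelator is my main decision. Phenanthroline suits many zinc proteases, but overnight exposure can leave the collagenase T peptidase domain unresponsive to zinc, calcium or both. That domain does recover from EDTA when it gets the two together. The evidence is narrow and other labs' experience varies, so I will check both reagents on my enzyme.

1. I will hold three small portions overnight at 4 °C, one in 10 mM EDTA, one in 10 mM phenanthroline and one as a mock.
2. I will desalt each into 250 mM Tricine, 400 mM NaCl, pH 8.2, if the enzyme tolerates it. Another buffer would mean retitrating zinc, because Tricine binds it.
3. I will dilute to 0.1 mg/ml and give each portion no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both, for 30 minutes at 4 °C.
4. I will assay all twelve in matching buffers at 25 °C, starting near 10 µg/ml enzyme and adjusting for linear rates. A separate stripped sample gets 1 mM EDTA during turnover to establish the lowest baseline.
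5. I will vary substrate around its Km and fit v = Vmax[S]/(Km + [S]). I need independently repeated triplicates, since noise can swamp single-metal effects.
6. I will express each Vmax relative to the mock with both metals. Desalting alone may remove metal, and a depleted reference would exaggerate recovery.
7. I will keep whichever chelator gives a clear drop followed by the fullest return, and read the metal requirements from that series.

I should be ready for considerable activity after stripping and a rescue of only a few-fold. That would not justify further rounds of chelation. If only the phenanthroline samples fail to recover, I will attribute that to the treatment and will not tell the team that zinc is dispensable.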